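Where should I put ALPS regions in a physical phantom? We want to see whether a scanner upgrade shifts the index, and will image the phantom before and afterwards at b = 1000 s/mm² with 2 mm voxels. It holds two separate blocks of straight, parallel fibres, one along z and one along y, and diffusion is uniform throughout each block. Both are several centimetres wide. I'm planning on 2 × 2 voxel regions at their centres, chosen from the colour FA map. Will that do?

Yes, that will do.

Placement deserves more thought in the brains of healthy older people or those with early Parkinson's disease. There, patches that look equally blue or green can differ in how unequal their two radial diffusivities are. Regions that avoid a middle-to-smallest eigenvalue ratio above 1.8 give a lower index than ordinary ones, perhaps because they miss hidden crossing fibres, and so one places regions both ways.

Your blocks are uniform, and each contains a single fibre direction. Any interior patch has the same underlying tensor as its neighbours, so moving a region cannot select different material. Whatever accounts for the effect in brains, a second, masked placement has nothing to offer here.

Line up the phantom with the scanner axes in the same way at each session. Treat the z block, which appears blue, as projection fibres, and the y block, which appears green, as association fibres. Then calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) from your central regions and compare the values before and after the upgrade.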